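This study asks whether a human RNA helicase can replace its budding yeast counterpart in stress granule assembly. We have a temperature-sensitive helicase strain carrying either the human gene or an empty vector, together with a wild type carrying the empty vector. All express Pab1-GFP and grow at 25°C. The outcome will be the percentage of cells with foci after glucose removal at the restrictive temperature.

We will limit the initial 37°C exposure to about 10 minutes by resuspending mid-log cells in prewarmed glucose medium. A full hour can inhibit granule assembly regardless of genotype, which could make successful rescue look like failure.

Cells will then spend 10 minutes in warm medium with or without glucose before immediate imaging. Matched samples will stay at 25°C. A blinded observer will score at least 100 cells per condition in each of three biological replicates.

Induction is defined as the starved percentage minus the fed percentage. We will test the strain-by-temperature interaction, asking whether the empty-vector mutant loses more induction on warming than wild type does, and whether the human gene reduces that loss.

Because the timings have support only in rich medium, we will first run wild type in our selective medium after 0, 10, 20, 30 and 60 minutes of heating. Weakened induction will prompt a shorter or cooler hold, with starvation unchanged. If the empty-vector mutant shows no defect, we will try an hour at 33°C and verify inactivation before assessing rescue.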